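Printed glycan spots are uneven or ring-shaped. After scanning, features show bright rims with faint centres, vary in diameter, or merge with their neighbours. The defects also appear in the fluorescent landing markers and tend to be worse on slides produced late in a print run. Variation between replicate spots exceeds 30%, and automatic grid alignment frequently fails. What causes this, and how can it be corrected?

The likeliest cause is evaporation during printing. Droplets that dry too quickly carry material to their edges, leaving rings, while evaporation from the source plate changes concentration and spot size as the run proceeds. Because the landing markers are also affected, the fault lies in printing rather than in the binding assay.

Work through these in order:

1. Stabilise the humidity. Aim for about 55 to 65% and log it throughout the run. Low humidity produces rings, whereas excess humidity or condensation makes spots spread and merge.

2. Protect the source plate. Keep it sealed until needed, spin it down before use, and split long runs between fresh plates. Falling volumes, especially in edge wells, indicate evaporation.

3. Clean the pins or nozzles. Deposits build up during a run and make delivery erratic. Refresh the wash solution, lengthen the wash and dry steps, and blot pins after loading or verify droplet formation on a noncontact printer.

4. Adjust the buffer and spacing. For amine-linked glycans on NHS slides, 150 to 300 mM sodium phosphate at pH 8.5 with about 0.005% Tween 20 is usual. Too much detergent causes spreading. Keep the centre spacing at least twice the spot diameter.

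5. Check the slides. Bring them to room temperature before opening the packet, and try another lot if defects persist.

To separate the causes quickly, print marker from both an old well and a fresh aliquot at the end of a run, then repeat after cleaning. Recovery with fresh solution implicates the source plate, and recovery after cleaning implicates the pins or nozzles. Rings in every case point to humidity, buffer or surface.

Before committing valuable glycans, run a full-length test with marker alone, aiming for replicate variation below about 15 to 20% on the first and last slides. Existing slides may support qualitative screening with manual alignment and merged spots excluded, but should be reprinted for quantitative work.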